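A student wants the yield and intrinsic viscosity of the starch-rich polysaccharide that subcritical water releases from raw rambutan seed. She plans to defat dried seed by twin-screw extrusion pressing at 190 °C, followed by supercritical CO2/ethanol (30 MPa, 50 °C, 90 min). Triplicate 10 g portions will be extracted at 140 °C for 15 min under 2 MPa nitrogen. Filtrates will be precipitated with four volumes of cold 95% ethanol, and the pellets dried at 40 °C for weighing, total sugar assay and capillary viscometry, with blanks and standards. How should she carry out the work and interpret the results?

I notice that she wants a property of raw seed, yet the seed first passes through a twin-screw press at 190 °C. That is 50 degrees hotter than her extraction, with strong shear. Low moisture limits ordinary gelatinisation, but extrusion can still disrupt granules and break starch chains, especially amylopectin. Would extraction at 140 °C erase that history? It would gelatinise either material, but it cannot rejoin chains, and 15 minutes should cause comparatively modest hydrolysis. I therefore expect appreciably lower intrinsic viscosity and probably higher soluble yield, although very small fragments would escape ethanol precipitation. Blanks and standards won't reveal this. The CO2 step at 50 °C is mild enough not to worry me.

I also wonder about protein precipitating with the polysaccharide. It could inflate pellet weight, but her total sugar assay will expose substantial contamination, so that is manageable.

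I would have her skip the hot extrusion, mill the seed without heating it, and defat with supercritical CO2/ethanol alone or with cool hexane, checking residual fat. She can then extract as planned, filtering while hot so starch doesn't gel on the filter, and dry the pellets to constant weight. Yield should be corrected for carbohydrate content and expressed per original dry seed mass. For viscometry, she should dissolve the material fully, for example in 90% DMSO, and extrapolate a dilution series to zero concentration. If she keeps the press, her numbers describe extruded seed meal, and only an unextruded comparison will show how far they depart from raw seed.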